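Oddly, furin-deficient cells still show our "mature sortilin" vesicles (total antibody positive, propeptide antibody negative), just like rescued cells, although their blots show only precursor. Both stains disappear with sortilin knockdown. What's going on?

Your "mature" vesicles most likely contain precursor whose propeptide antibody signal is missing, at least in the deficient cells. Since the pattern appears without detectable cleavage, it cannot identify mature sortilin in the rescued cells either. Knockdown shows that both antibodies are specific, but not that they detect every molecule.

- Epitope masking is likeliest, since the propeptide binds inside sortilin's propeller and blotting unfolds it. Try 1% SDS for five minutes after fixation, or citrate retrieval.
- The propeptide stain may be too weak, or blocked by the total antibody. Titrate it alone and check whether negative vesicles are simply the dimmest.
- Another protease could process a small pool that your blot misses. Run more lysate, deglycosylated with PNGase F.

First compare both lines with and without retrieval. If deficient vesicles turn double-positive while rescued ones stay propeptide-negative, you have your explanation and assay. Otherwise, label the vesicles "propeptide not detected" and measure processing by blotting vesicle fractions.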